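Reading quickly, I would have called a citrus shoot susceptible to greening disease if its stem tested PCR-positive. But shoots grafted onto infected roots can have positive stems while their leaves stay negative and their wood transmits nothing. Probably bacteria keep arriving from below, and PCR counts dead ones too. My note from this is that anything joined to a source may display a signal it cannot pass on.

Now for this week's job.

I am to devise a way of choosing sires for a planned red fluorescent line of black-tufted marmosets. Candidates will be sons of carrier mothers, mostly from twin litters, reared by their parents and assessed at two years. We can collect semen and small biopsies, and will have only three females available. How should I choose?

Ranking by sperm fluorescence is tempting, but these males were also once joined to another individual, through the placental circulation. A carrier twin would be my rootstock, and glowing sperm my positive stem. I could waste a female on a non-carrier.

In common marmosets, such a male can have substantially fluorescent sperm with no detectable transgene in their DNA. The evidence is sparse and the route unproven, so in our species I can only suspect it.

A shoot can be cut from its rootstock, whereas a twin's blood stem cells stay, so I must do the separating in culture. I will freeze and thaw skin fibroblasts, regrow them for five days or more, and run transgene PCR on these and on sperm. Only males positive in both will get a female.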